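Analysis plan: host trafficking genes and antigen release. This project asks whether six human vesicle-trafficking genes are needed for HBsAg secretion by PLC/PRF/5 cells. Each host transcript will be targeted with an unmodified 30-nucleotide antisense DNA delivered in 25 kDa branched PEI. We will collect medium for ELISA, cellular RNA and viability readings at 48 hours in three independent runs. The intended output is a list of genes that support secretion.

Secreted HBsAg can fall by roughly half when cells receive short DNA in branched PEI, even if that DNA targets nothing. Comparison with untreated cells could therefore implicate all six genes falsely. Polymer-only, DNA-only and plasmid transfections would not expose the error, nor would viability readings.

The reference will be a non-targeting, single-stranded, unmodified 30-mer, complexed at the test dose and PEI-to-DNA mass ratio. Evidence for the effect comes mainly from one producer line, so a pilot titration will establish its size in our cells.

Within each run, the gene-specific reduction will be calculated as 1 − G/R, with G the HBsAg signal after gene targeting and R the reference signal. We will summarize this across runs and also tabulate G and R as percentages of untreated. The ratio assumes multiplicative effects, which could fail if the complex and a gene act on the same step.

A gene will be listed only if its transcript falls against the reference and the secretion defect recurs with a non-PEI reagent. Fluorescent DNA will confirm delivery by that reagent.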